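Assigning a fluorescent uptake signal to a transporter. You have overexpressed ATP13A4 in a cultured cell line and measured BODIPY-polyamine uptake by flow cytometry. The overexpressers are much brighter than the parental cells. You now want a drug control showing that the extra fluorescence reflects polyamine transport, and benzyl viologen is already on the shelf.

Uptake driven by overexpressed ATP13A4 can be untouched by benzyl viologen, even though the drug inhibits native uptake in another cell line. Subtracting treated from vehicle signal would then wrongly suggest little transport. Instead, pretreat for 30 minutes with 10 µM methylglyoxal bis(guanylhydrazone), or MGBG, which competes for uptake. Expect wild-type overexpressers to dim while parental cells and the inactive D486N mutant barely change. Check viability, because overexpression sensitizes cells to MGBG. The overexpression evidence covers one cell background, so pilot both drugs in yours.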